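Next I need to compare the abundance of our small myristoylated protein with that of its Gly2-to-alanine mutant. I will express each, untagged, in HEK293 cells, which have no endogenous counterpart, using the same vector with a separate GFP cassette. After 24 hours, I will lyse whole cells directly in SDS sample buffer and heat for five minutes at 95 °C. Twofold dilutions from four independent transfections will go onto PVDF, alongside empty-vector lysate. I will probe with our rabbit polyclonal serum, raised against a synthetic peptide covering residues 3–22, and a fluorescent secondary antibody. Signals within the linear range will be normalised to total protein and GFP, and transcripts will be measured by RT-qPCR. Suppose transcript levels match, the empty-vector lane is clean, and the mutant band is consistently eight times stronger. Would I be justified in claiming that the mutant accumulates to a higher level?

An eightfold difference across four transfections is too large and consistent for me to blame on loading or delivery, especially with total protein, GFP and transcripts accounted for. The dilutions exclude saturation, and the clean empty-vector lane tells me that the band is my protein. Myristoylation could draw the wild type into a membrane fraction that gets discarded, but I am lysing whole cells directly in SDS, so there is no such fraction.

To turn band intensity into abundance, though, I need the serum to bind both forms equally well. Does it? Residues 3–22 are identical in the two proteins, so the substitution lies outside the immunising sequence. But once the initiator methionine is removed, the wild type carries a fourteen-carbon acyl chain on Gly2, immediately beside that sequence, and the mutant does not. The amide linkage survives heating in sample buffer. On the membrane, the chain could obstruct neighbouring residues or hold them against the hydrophobic PVDF, hiding them from antibodies raised against a peptide without it. A polyclonal serum offers limited protection here, since twenty residues may contain only one or two dominant epitopes.

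If the serum bound the myristoylated form one eighth as well, equal amounts of protein would give exactly my result. Both dilution series would be linear, the transcripts would match, and every repeat would agree. A real difference is also plausible, because losing membrane attachment can change a protein's turnover. None of my controls separates these explanations, and I cannot say which contributes more.

I therefore need a measurement that does not involve the N terminus. A C-terminal tag would provide one, but it could alter the stability of a small protein. Targeted mass spectrometry lets me keep the untagged constructs and also avoids any difference in retention on PVDF.

I would not yet claim greater accumulation. I will report a stronger immunoreactive band, quantify shared peptides well beyond residue 22 in the same lysates, and make the claim only if the excess holds there.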